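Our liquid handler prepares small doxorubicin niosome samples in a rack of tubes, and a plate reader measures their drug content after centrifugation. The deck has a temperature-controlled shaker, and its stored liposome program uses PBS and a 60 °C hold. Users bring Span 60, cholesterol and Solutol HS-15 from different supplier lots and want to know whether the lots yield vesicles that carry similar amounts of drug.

1. Switch off the heater and let the block reach room temperature. The stored hold suits rigid phospholipids, which need warmth to admit drug. These niosomes take it up unheated and load worse at 60 °C, apparently because their ammonium sulfate gradient escapes. Every lot could look poor as a result.
2. Replace the PBS reservoir with 0.1 M Tris, pH 9.0. Expect roughly twofold higher entrapment. The likely cause is a larger share of neutral, permeable drug, although Tris itself may contribute.
3. Prepare each lot at 55:35:10 Span 60 to cholesterol to Solutol by moles, using 120 mM ammonium sulfate for hydration. Extra cholesterol tends to reduce loading.
4. Sonicate and extrude the vesicles while empty, since sizing can release their contents. Exchange them into the Tris immediately before the run, so the gradient is fresh.
5. Dispense 450 µL of vesicles and 50 µL of 1 mg/mL doxorubicin in saline per tube. Start near a 1:10 ratio of drug to membrane mass, and hold it constant so lots are comparable.
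6. Add tubes of vesicles made with Tris inside and outside, because a substantial part of the uptake is independent of the gradient. Add drug-only tubes, because precipitated drug would count as entrapped.
7. Cover the rack against light and leave the shaker off, as agitation brings no benefit. Withdraw portions at 15, 30 and 60 minutes to catch the maximum.
8. Set aside some of each portion and pellet the rest at once at 4 °C. Dilute unspun material and supernatant identically in 1:1 isopropanol and Tris. Read at 482 nm with standards of equal volume and solvent, since fill height sets the path length.
9. Report 100 × (1 − supernatant concentration/unspun concentration). Compare starting and final total drug to detect alkaline degradation, and remove free drug from samples kept for use.
10. When first setting up, run one heated tube separately, because the temperature advice has only modest support. Recheck for any other drug or surfactant.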